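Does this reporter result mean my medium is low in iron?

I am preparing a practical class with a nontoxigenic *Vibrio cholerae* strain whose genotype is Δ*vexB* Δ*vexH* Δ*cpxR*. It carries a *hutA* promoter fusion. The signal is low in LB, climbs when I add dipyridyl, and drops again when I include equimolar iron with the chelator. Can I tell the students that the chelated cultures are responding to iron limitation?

Yes, you can. A high *hutA* signal becomes ambiguous when efflux loss or chelation activates the Cpx envelope stress response, because CpxR induces this promoter too. Added iron can then lower the signal by quieting Cpx as well as by restoring Fur repression. Your strain lacks *cpxR*, however, so that route is closed in every tube. Normalize the readings to cell density, divide each by the untreated value, and present the rise with chelator and its reversal by iron as ordinary Fur regulation in response to iron supply.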